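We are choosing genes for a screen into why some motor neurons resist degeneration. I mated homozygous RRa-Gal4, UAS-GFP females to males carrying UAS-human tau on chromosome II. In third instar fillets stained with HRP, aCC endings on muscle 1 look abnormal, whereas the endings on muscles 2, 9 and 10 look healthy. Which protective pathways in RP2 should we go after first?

Hold off on the screen, as you have not yet shown that RP2 made tau. Your offspring are heterozygous for the driver-GFP chromosome and should be treated as aCC-only at this stage. Detectable RP2 labeling is expected with two copies, so unequal expression could explain all the apparent resistance.

Start by staining your existing genotype for GFP and tau. Experience with this driver varies between labs, and missing GFP alone does not rule out weak Gal4 activity.

Next, use double balancers to make flies homozygous for both tau and the driver chromosome, and mate them to your original driver stock. If balancers must stay, choose ones you can score in larvae. The offspring you want have one tau copy and two driver copies. Compare them with driver homozygotes lacking tau.

Check that RP2 appears posterior to aCC, measure tau in each cell, and score only terminals you can trace to them. If RP2 stays healthy despite comparable tau, a screen is justified, and every screening cross should keep the driver homozygous.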